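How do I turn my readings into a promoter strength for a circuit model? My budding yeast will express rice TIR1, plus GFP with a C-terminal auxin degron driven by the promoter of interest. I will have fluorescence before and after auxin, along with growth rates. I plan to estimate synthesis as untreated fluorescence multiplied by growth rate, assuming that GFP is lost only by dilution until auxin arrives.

Most people would plug in the untreated reading, but plain TIR1 lowers this reporter by about 30% without auxin, so you would underestimate synthesis. Measure the same reporter without a receptor, and include untagged GFP to reveal the tag's own effect. Skp1-TIR1 preserves the baseline but depletes more slowly, so compare both receptors before and after auxin if your circuit needs the switch. Keep plain TIR1 unless its leak is intolerable, and then use the fusion if it is fast enough. Either way, calculate promoter strength from the receptor-free strain, provided that it matches the untagged control.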